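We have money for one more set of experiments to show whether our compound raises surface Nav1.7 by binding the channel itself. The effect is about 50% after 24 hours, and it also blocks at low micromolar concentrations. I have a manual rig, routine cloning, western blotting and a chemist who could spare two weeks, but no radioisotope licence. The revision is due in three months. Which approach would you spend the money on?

I'd spend it on binding site mutants, and test whether they lose the surface increase.

Start with alanine substitutions at the local anesthetic site phenylalanine and tyrosine in domain IV S6. If your compound is an aryl sulfonamide, target the domain IV voltage sensor instead. Spend the first month cloning and patching, looking for good expression and ideally a tenfold loss of potency at matched inactivation. Keep the tyrosine mutant even if block barely shifts. In Nav1.5, mexiletine's block depends mainly on F1760, but its overnight current increase appears to need Y1767, possibly because it binds differently during trafficking. Nav1.7 may differ, so test both.

Then compare wild type and the mutants by surface biotinylation after 24 hours, using five concentrations spanning their IC50s where tolerated and at least four independent transfections. A single high concentration could saturate them all. Blot for total channel, transferrin receptor and a cytosolic control. Check that each mutant still responds to something nonspecific, such as culture at 30 °C, since altered folding could also remove the increase.

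Have the chemist make a close analogue that barely blocks, ideally two. If both a mutation and the analogues weaken upregulation, you have strong evidence for action through the channel. Unchanged upregulation in both mutants points to other contacts, a second site or an indirect effect.

If no mutant shifts either effect, fall back on the analogues plus a cellular thermal shift assay by western, though a negative would mean little for a protein this large. Photoaffinity labeling is more direct, but too risky with two weeks of chemistry.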